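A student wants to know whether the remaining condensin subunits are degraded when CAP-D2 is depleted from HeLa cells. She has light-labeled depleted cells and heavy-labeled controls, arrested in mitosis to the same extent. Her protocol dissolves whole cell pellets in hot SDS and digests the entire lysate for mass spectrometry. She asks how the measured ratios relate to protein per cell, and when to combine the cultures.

A protein's signal is proportional to cell number N, amount per cell a, and recovery f. Its light/heavy ratio is therefore R = (N_L/N_H) × (a_L/a_H) × (f_L/f_H).

During chromosome purification, fragile chromosomes can be lost selectively, pushing the last factor below one and calling for separate isolation and DNA matching. This student digests whole lysates, so chromosome strength does not affect recovery and f_L/f_H is one.

She should mix equal cell numbers before lysis as usual. Then R = a_L/a_H, and median-centering the log ratios removes small counting errors.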